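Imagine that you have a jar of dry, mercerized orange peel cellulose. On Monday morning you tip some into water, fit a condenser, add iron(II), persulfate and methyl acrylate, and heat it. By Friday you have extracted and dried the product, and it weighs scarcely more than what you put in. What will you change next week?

Many of you will say nitrogen, or less iron. Start a day earlier instead, and stir each half gram in 100 mL of room-temperature water for 24 hours. Then graft in that same water. Drying probably closes the pores, and reopening them can turn almost no gain into a near doubling of mass. With this initiator and a condenser, you can leave the air in and keep the iron equimolar with persulfate. The evidence is slim, so run soaked and unsoaked replicates. Check swelling before you blame lost radicals.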